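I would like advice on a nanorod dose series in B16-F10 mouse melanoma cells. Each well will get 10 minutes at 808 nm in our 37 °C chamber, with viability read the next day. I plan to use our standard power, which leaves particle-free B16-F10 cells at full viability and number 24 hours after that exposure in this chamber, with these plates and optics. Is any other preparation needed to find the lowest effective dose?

You are ready to start. A power needs retesting when it was picked at room temperature and will be used at 37 °C, because that change makes the beam alone harmful to some mouse tumour cultures. Yours is already known to spare this line in the same warm chamber for the same exposure, so another titration would answer nothing new. Prepare your nanorod dilutions, load and wash the cells, and include untreated, rod-only and laser-only wells as usual. Run the whole series at your standard power.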